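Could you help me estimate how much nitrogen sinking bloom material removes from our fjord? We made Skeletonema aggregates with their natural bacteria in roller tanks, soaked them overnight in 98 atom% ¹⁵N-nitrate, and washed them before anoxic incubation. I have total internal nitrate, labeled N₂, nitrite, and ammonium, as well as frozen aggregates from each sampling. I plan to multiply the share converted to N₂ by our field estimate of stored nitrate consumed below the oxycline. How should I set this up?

A preloaded nitrate store is a mixture of tracer and the nitrate the cells already had. Yours may be only a third to a half labeled. Your nitrate assay sees the whole mixture, while your product assays see just the label, so their raw ratio could make the fjord's loss by this route two to three times too small. That range rests on little evidence, so use your frozen aggregates to find the real factor.

1. Retrieve three or more washed, time-zero samples from each tank. Freeze and thaw them several times, and subtract the contribution of the water trapped with them.

2. Split each extract, using one part for total nitrate. Strip nitrite from the other, pass it over cadmium, turn the resulting nitrite into N₂ with sulfamic acid, and measure ¹⁵N by isotope ratio mass spectrometry.

3. Work out f = ¹⁵N-nitrate / total nitrate, tank by tank. Spend your effort here, because your final estimate scales with 1/f.

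4. Add the increase in excess ²⁹N₂ to twice the increase in excess ³⁰N₂. Divide by (f × the drop in total internal nitrate) to get your gas yield.

5. Apply that denominator to labeled nitrite and ammonium too, and add all three yields before interpreting a shortfall. Bacteria can make nitrite a large sink, so never estimate gas by difference.

6. Verify that products build up while the store drains and that recovery stays at or below 100% within error. Unless you can rule out uptake of outside nitrate, determine f in the later samples as well.

7. Multiply the corrected gas yield by your field consumption, carrying through the uncertainty in f. State that this assumes your aggregates behave like the fjord's.

If the starting samples cannot be analyzed, present the yield calculated with 0.98 as a minimum and plot the fjord estimate against plausible f values. Suspect unlabeled products before adding an unknown pathway.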